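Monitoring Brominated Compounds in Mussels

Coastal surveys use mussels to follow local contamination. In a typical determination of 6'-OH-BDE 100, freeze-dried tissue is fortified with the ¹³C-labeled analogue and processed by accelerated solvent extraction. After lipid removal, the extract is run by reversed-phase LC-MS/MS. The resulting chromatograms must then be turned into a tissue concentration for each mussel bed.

Integrating only the expected peak can miss contaminated mussels. Both analyte and label convert to an unidentified OH-pentaBDE that elutes just ahead of the parent, and this extraction enhances the conversion. Its extent in tissue is unknown, so first compare an extracted mussel spike with a solvent standard.

If both channels show the product, let the labeled trace locate the pair in every run. Add the confirmed, coeluting native parent and product areas, then divide by the corresponding labeled total. Treat calibrants and blanks identically, and check accuracy with native spikes.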